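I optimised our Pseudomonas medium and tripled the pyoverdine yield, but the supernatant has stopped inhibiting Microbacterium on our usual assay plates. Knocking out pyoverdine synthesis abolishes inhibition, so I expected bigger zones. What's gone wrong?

My best bet is that the inhibitor is a different compound, which the new medium doesn't support. Knocking out pyoverdine synthesis can also abolish another antimicrobial, possibly through shared machinery or signalling, and more pyoverdine with no inhibition suggests that it isn't enough alone. Without the recipe I can't be certain, but I'd consider these in order:

1. You have lost a second product. Purify pyoverdine from both media on C18, check it by HPLC, and test it iron-free at the old and new concentrations. If it can't match the old supernatant, extract an old-medium culture with ethyl acetate and assay both phases, with the knockout alongside. Pyoverdine stays in the water. Fractionate by activity, holding the HPLC gradient at 100% acetonitrile to catch very hydrophobic compounds.
2. The supernatant supplies iron, or the pyoverdine is already loaded with metal, which absorbance near 400 nm won't reveal. Suspect this if you added trace elements, yeast extract or a different peptone. Plentiful iron normally represses production, so check that the tripling is real and not background colour. Drop the suspect ingredient or return to the old grade.
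3. Another ingredient rescues the indicator. Citrate can make iron available to organisms that use it, and an acidic supernatant weakens pyoverdine's hold on iron. Match the pH to the old supernatant, or clean up the pyoverdine on C18 or XAD resin.

Before purifying, use one batch of plates to test old supernatant, new supernatant, and old supernatant mixed equally with either water or uninoculated new medium, all at the same pH. If the old supernatant fails too, your plates or indicator have changed, so check the agar lot and lawn density. If new medium cancels activity and water doesn't, you have carryover, and can test its ingredients singly.

Also dilute both supernatants to equal absorbance in pH 7 buffer and compare fluorescence and CAS activity. Low readings in the new one suggest iron loading or an overestimated yield. Similar readings with no carryover point to the second product.

Meanwhile, use the old recipe, and score future optimisation by inhibition per millilitre.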